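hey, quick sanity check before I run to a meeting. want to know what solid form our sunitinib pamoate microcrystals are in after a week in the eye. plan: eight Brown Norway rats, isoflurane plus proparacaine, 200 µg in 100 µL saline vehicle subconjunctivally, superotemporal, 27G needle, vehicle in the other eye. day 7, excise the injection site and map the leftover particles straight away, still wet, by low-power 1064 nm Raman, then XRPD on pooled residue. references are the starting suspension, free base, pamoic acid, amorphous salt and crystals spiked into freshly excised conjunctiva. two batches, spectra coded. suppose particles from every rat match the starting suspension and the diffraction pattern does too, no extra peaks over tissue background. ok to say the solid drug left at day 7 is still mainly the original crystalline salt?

The claim covers only the solid remaining at day 7, so we need to ask whether a changed solid could pass both measurements as the original. Handling is the first candidate, since drying could reverse a hydrate or crystallise amorphous material. But we collect Raman spectra immediately and wet, before that can happen. Sunitinib is coloured and fluorescent, which makes heating and background plausible worries, but low power at 1064 nm keeps us well away from its main absorption.

Next, the salt could disproportionate in tissue fluid, leaving free base or, less plausibly at this pH, pamoic acid. We have references for both, and substantial conversion should alter the Raman bands. A different polymorph or hydrate might look similar by Raman, but it should shift or add diffraction peaks. The spiked conjunctiva shows us what unchanged crystals look like against tissue, so background is unlikely to manufacture a match.

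Amorphous material is the strongest challenge, because it adds no sharp diffraction peaks and its halo could hide under the tissue signal. With XRPD alone, we could not say mainly crystalline. Here, though, we also have an amorphous Raman reference, and the particles match the starting suspension instead. Pooling might conceal an unusual animal, but the maps agree in every rat. A thin altered surface or a minor second phase could still escape us, and the word mainly allows for that. Drug that has dissolved and left the site falls outside the claim, while any that recrystallised in the same form still fits it.

So yes, go ahead as planned, and if the results come out as described, say that the solid drug remaining at the injection site on day 7 is mainly the original crystalline salt. I am quite confident in that reading, because the two methods cover each other's main blind spots, and the risk of a major conversion slipping past both is low.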